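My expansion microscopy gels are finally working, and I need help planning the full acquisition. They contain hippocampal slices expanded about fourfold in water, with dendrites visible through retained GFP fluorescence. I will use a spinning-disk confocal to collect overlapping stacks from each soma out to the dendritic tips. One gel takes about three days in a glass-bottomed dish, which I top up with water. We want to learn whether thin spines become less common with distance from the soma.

Make both your expansion water and your dish water 1% (w/w) EDTP, using 1 g of Quadrol per 99 g of water. You reach the tips last, after days of room-temperature fading and repeated illumination. Faint spines could disappear there and mimic the gradient you are seeking. EDTP helps GFP last, whereas turning down the laser leaves storage fading untouched.

1. Exchange the gel in this solution in darkness until its size stabilizes.
2. Measure the expansion factor again, because the value in plain water may no longer apply.
3. Cover the dish and maintain 1% EDTP throughout, so that it stays in the gel.
4. Rehearse with neighboring gel pieces in EDTP, plain water and a pH-matched control, as multiday evidence is limited and the additive is alkaline.
5. Subtract background and divide each final intensity by its equilibrated baseline. Compare repeatedly scanned fields with fields seen only at the beginning and end to distinguish bleaching from aging.
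6. Keep real exposures short, since protection is partial, and finally return to the first stack to confirm that its thin spines remain detectable.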